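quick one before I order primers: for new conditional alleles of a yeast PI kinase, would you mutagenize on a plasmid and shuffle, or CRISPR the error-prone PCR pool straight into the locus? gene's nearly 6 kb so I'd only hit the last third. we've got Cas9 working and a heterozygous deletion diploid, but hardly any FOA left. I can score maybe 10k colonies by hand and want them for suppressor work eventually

I'd CRISPR the pool into the locus in a haploid. It needs no FOA and gives you stable, single-copy alleles, so your suppressor screens won't fill up with plasmid copy-number effects. The last third is a sensible target, provided it covers the catalytic domain.

1. Amplify the last 2 kb or so, with at least 100 to 200 bp of homology beyond the region you want to replace. Use Taq with standard buffer or a little MnCl2 (0.05 to 0.1 mM), aiming for two to four changes per fragment.
2. Design against partial incorporation, since mutations far from a single cut often get left behind. I'd use two guides flanking the region, with silent PAM or seed changes already in the PCR template. Alternatively, make two or three shorter pools, each with its own guide.
3. Transform with a few micrograms of donor and recover at 23 to 25°C. Pilot it with no-donor and unmutagenized-donor controls. The first should give very few colonies. Sequence about ten library clones to check mutation load and spread before scaling up.
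4. Plate 200 to 300 colonies per plate, so about 40 plates, and replica to 37, 35 and 25°C. Keep anything that grows at 25°C and fails on either warm plate. Some boi1 lipid-binding mutants fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2. Your kinase may not do this, but the extra plate is cheap insurance. Phloxine B helps show dying colonies. Start with 2,000 to 3,000, as that may be enough.
5. Retest hits across the temperature range, lose the Cas9 plasmid and sequence. Check rescue by the wild-type gene, backcross for 2:2 segregation, and rebuild your favourites in a clean strain. For suppressors, choose tight alleles with low reversion, ideally failing by 34 to 35°C, and select at a temperature where you've confirmed that the rebuilt strain fails.

If editing is inefficient, put a selectable marker just downstream of the gene, amplify both together and select for integration. I'd order those primers now too.

Gap repair and shuffling is better if you want to mutagenize the whole gene later, and your diploid would supply the covered null haploid, but replica plating that library would take plenty of FOA. It's also worth trying if good editing yields no conditional alleles, since slightly higher expression from a centromeric plasmid may keep weak ones alive at 25°C.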